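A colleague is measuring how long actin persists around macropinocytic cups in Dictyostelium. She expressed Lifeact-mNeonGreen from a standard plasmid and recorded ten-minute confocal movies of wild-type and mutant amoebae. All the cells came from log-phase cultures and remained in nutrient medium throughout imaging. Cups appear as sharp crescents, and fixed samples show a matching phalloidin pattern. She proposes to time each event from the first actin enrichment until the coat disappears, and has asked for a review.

The construct is suitable, and she can proceed with the analysis. Placing mNeonGreen last in a fusion becomes a concern when Dictyostelium goes through multicellular development, because versions with a free C-terminus can be largely dark by the time slugs form. That would call for putting mNeonGreen ahead of Lifeact. Her amoebae, however, were growing and fed for the entire recording. Lifeact works in either orientation under those conditions, so recloning would gain her nothing.

She should subtract background, apply the same rule for the start and end of an event to both strains, and multiply the frames elapsed by the frame interval. Events cut off by the movie or lost from focus should be flagged as incomplete. She can then summarize lifetimes per cell and compare strains across independent cultures. The phalloidin staining already supports the localization.

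Reports of the developmental fading are inconsistent between labs. If she ever extends the project to slugs, she should check their brightness against growing cells then, with an Achilles control alongside.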